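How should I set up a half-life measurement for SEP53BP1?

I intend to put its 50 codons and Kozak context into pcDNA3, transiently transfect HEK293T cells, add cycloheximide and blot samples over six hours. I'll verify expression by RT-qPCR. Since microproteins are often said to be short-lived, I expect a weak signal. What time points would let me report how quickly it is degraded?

You could easily end up reporting "too unstable to detect" without having measured any decay. That construct gives abundant transcript in HEK293T cells but no detectable protein, so even your zero-time lane will be blank. The same protein is detectable when its native leader precedes the ORF. Change the plasmid before choosing time points.

1. Clone the whole leader of the V3 transcript, about 400 nucleotides, ahead of the ORF. This matters most. Partial leaders give progressively less protein, and an unrelated spacer with similar length and GC content gives no benefit.

2. Convert the leader's two AUGs to GCG, leaving the microprotein's own start intact. The unaltered leader gives a band, but this version gives more, and a chase needs signal to spare.

3. Use exactly the same 3′ end in every construct you compare. A 3′ extension can itself change whether the protein is detectable.

4. Transfect the new plasmid, your minimal plasmid and empty vector in parallel, and measure both protein and mRNA. Do this in cells. HEK293T extract favors shortened leaders and translates even the bare ORF, so it would steer you to the wrong plasmid.

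5. Mutate the microprotein's start codon in the new construct and confirm that the band disappears.

6. Run a first chase at 0, 0.5, 1, 2, 4 and 6 hours, keeping the blot within its linear range. If decay is first order, plot the natural log of the normalized signal against time. The slope is −k, and the half-life is 0.693/k.

Whether the leader improves start-codon recognition or supplies more translatable mRNA is unsettled, but you can use it either way. Do the chase with the full-length, AUG-free leader construct.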